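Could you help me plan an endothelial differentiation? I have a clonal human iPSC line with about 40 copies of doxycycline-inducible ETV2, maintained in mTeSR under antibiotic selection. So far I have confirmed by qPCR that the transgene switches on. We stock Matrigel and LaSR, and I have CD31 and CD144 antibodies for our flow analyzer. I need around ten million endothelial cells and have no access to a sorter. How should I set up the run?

Your most important choice is the induction medium: use plain DMEM/F12. LaSR seems natural because it supports endothelial differentiation through mesoderm, but with direct ETV2 induction it can leave only about a third of cells double-positive. Expect roughly four fifths in mTeSR and over nine tenths in plain DMEM/F12.

Insulin lowers purity, although it cannot be the whole explanation, since mTeSR contains it too. During induction, avoid Advanced DMEM/F12 (the base of LaSR), Essential 6, ITS, N-2 and standard B-27, which all contain it.

1. On day −1, seed single cells on Matrigel in mTeSR with ROCK inhibitor. As this clone is untested, use 100,000, 200,000 and 300,000 cells/cm². You want near confluence the next day.
2. On day 0, change to DMEM/F12 with only 1 µg/mL doxycycline for three days. Numbers will fall, so the cells need no room to grow. Accept the loss without adding supplements.
3. On day 3, measure the CD31+CD144+ fraction and yield per input cell at each density. Look for uniform cobblestones, since colony-like aggregates indicate incomplete conversion. If purity disappoints, review medium and density before suspecting silencing.
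4. Replate that day on collagen IV at about 30,000 cells/cm² in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is now acceptable.
5. On day 5, expect a nearly pure culture with about four endothelial cells per stem cell seeded. Starting with four million gives you some margin.
6. Confirm acetylated LDL uptake, cord formation and ICAM1 induction by TNF-α.

This advice rests on limited evidence from high-copy clones, and results in other labs are mixed. Include mTeSR and LaSR wells at matched density in your first run to check the ranking before you scale up.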